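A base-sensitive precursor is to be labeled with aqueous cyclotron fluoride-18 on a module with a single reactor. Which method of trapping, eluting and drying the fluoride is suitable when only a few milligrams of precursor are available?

I'd trap on a small anion exchange cartridge, elute with a little tetraalkylammonium bicarbonate, and dry azeotropically before adding the precursor. This suits one reactor and keeps the base low enough for most sensitive substrates.

1. Condition a roughly 45 mg QMA with 5 mL of 0.5 M sodium bicarbonate, then 10 mL of water. The cartridge's counterion also ends up in the reaction, so count it as base.
2. Load the target water, rinse with 1 to 2 mL of dry acetonitrile, and blow dry.
3. Elute slowly with 3 to 5 µmol of tetraethylammonium bicarbonate (about 0.6 to 1 mg) in 1 mL of methanol or 80% aqueous acetonitrile. If plumbing allows, elute opposite to the loading direction to improve recovery.
4. Evaporate at 85 to 95 °C under nitrogen and vacuum, then repeat with two 0.5 mL portions of acetonitrile. Stop once dry, because prolonged heating degrades the salt.
5. Cool to about 50 °C and add 2 to 3 mg of precursor in 0.3 to 0.5 mL of dry solvent. For an aliphatic sulfonate, start with acetonitrile at 80 to 90 °C for 5 to 10 minutes. Aim for no more than about one equivalent of base.

If the precursor still decomposes, condition the cartridge with a tosylate or triflate salt and elute with about 10 µmol of the matching tetraalkylammonium salt. Skip the bicarbonate conditioning here, since even a neutral eluent displaces it and comes out basic. This also suits copper-mediated labeling, although aliphatic substitutions may need a micromole or two of bicarbonate added back.

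When elimination is the main loss, tert-amyl alcohol with a little acetonitrile often helps. If the problem is racemization of an amino acid ester, milder elution may do little, so consider N-trityl and tert-butyl ester protection first and check the product by chiral HPLC. If the precursor is itself an onium salt, it can elute the fluoride in methanol with no added base.

Before spending precursor, run the trapping and drying alone, aiming for over 90% elution. Then heat a little precursor with a proportionate amount of dried blank eluate and check by HPLC that it survives.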